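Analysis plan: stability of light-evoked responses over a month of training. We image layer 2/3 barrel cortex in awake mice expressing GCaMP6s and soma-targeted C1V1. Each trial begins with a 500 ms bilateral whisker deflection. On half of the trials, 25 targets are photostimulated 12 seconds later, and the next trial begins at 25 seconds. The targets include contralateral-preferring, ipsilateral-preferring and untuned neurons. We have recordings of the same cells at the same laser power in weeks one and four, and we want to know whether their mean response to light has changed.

We will pool targets across tuning classes and make an ordinary paired comparison.

Pooling would need more thought if the light coincided with whisker input. Under that condition, well-driven contralateral-preferring neurons reach about the sum of their separate responses, while untuned and ipsilateral-preferring neurons fall roughly 0.1 ΔF/F short. A shift in tuning could then resemble a change in light sensitivity. Our light arrives 12 seconds after the deflection, when the inhibition recruited by that touch has long since ended, so no class needs a correction.

1. We will register the two weeks' images and retain targets identifiable in both, whatever their response size. This keeps cells that have lost their response in the analysis.

2. We will apply the same motion correction, neuropil subtraction and removal of light-contaminated frames to every session.

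3. For each trial, we will calculate ΔF/F = (F − F0)/F0. F0 is the mean fluorescence in the second before the scheduled light onset, and F is the mean in the 500 ms after its scheduled offset.

4. For each cell, we will subtract the mean on trials without light from the mean on trials with light. The result, P, excludes any remaining decay of the whisker-evoked calcium signal.

5. We will average P over all retained targets to obtain one value per mouse per week, because cells within an animal are not independent replicates.

6. We will subtract week one from week four for each mouse and report the mean difference, its 95% confidence interval and a two-sided paired t-test.

7. We will plot each animal's pair of values and inspect baseline brightness and targeting alignment for technical drift.

The pooled difference will be read directly as the change in the targets' calcium response to light.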